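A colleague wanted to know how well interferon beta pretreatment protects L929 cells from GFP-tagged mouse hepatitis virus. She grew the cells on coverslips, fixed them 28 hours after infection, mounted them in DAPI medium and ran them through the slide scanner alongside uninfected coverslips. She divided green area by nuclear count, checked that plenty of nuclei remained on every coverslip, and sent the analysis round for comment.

Checking for cell loss does not make this score safe. Cells fused by this virus lose GFP quickly as they die, yet some stay on the glass. Their nuclei enlarge her denominator while adding no green, which could conceal protection by interferon.

She should search the DAPI scans independently for syncytia, linking adjacent nuclei and retaining large groups. The settings should pick up manually outlined examples while leaving equally crowded uninfected coverslips nearly blank. Her figure then needs three panels, showing syncytia, green area and cell number per scanned area.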